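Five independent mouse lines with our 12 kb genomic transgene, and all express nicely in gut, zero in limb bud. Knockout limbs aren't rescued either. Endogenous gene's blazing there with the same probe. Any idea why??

Your 12 kb almost certainly lacks the limb enhancer. Five independent lines make insertion effects very unlikely, the gut signal shows that the promoter and transcription unit work, and the failed rescue agrees with the in situ. Limb enhancers often lie far from their genes. The one for Shh is about 1 Mb away, inside another gene's intron. More lines with this construct won't help.

I'd start with public data. Look in the ENCODE mouse embryonic limb tracks for H3K27ac and open chromatin peaks at your stage, favouring conserved ones that are absent from gut. Search the whole topological domain, including neighbouring genes, and use limb Hi-C or Capture-C data to see which peaks contact your promoter. Check the VISTA Enhancer Browser too, as someone may have tested your element already. If you trimmed any introns to make the construct, look there first.

Then test the best three to five candidates, about 1 to 2 kb each, on a minimal promoter driving lacZ. Score founder embryos directly at the stage when your gene is strongest, which avoids months of breeding. With random integration, you want the same pattern in at least three independent embryos. Add a positive element to your 12 kb and confirm limb expression before repeating the rescue, since several enhancers may share the job.

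If the candidates fall within about 100 kb, a BAC spanning them and the gene may be quicker, though it can still miss a distant element. If you only need to show that the gene rescues the limb, use a Prx1 enhancer to drive the cDNA in mesenchyme, or an Msx2 driver for the apical ectodermal ridge. The level and pattern won't be native, so check for limb defects in transgenic wild-type littermates.

Hang on to a couple of the existing lines. On the knockout background, they may give you a gut-rescued animal that is still null in the limb, which could be very useful.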